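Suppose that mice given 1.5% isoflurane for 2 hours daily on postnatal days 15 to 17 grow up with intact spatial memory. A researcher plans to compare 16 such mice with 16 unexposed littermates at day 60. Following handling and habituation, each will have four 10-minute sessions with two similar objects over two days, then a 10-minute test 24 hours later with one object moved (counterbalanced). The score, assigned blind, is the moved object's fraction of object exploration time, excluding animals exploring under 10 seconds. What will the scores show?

I first ask whether anything besides memory could separate these groups. Early anaesthesia might alter activity or anxiety, and hence exploration time. But the score is a fraction of each mouse's own exploration, so a general change largely cancels. It would fail to cancel if exposed mice actually avoided novelty, which would be a substantial separate effect and seems unlikely six weeks later in handled, habituated animals. Counterbalancing deals with preferences for an object or position.

I also wonder whether the 10-second cutoff could select different subsets from the two groups. That would need several exclusions concentrated in one group, whereas most healthy adults clear this threshold easily in ten minutes.

Finally, could both groups sit at chance, making their agreement meaningless? Forty minutes of training spread over two days should comfortably support 24-hour retention. Preference may fade during the test as the new position becomes familiar, but that should only dilute it, and similarly in both groups.

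I therefore expect both groups to favour the moved object, with mean scores of roughly 0.6 to 0.7 against a chance level of 0.5. Individual scores will overlap widely, with a few near or below chance, and there should be no systematic difference between exposed mice and their littermates.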